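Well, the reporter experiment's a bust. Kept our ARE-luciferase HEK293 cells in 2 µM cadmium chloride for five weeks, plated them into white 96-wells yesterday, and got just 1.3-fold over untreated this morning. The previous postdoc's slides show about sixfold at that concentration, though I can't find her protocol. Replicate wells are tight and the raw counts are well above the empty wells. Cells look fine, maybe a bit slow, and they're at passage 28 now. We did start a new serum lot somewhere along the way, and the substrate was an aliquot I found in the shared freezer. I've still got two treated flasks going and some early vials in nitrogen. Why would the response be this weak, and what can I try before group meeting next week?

Most likely your cells have adapted. Weeks of cadmium raise metallothionein and glutathione, which buffer the metal and let Nrf2 signalling subside. The sixfold was probably an overnight treatment of naive cells.

Thaw an early vial today. Once it recovers, plate it alongside your treated and passage-matched untreated cells at about 20,000 per well. Give each 0, 2, 5 and 10 µM cadmium for 16 hours, with 5 µM sulforaphane as a positive control. Use fresh substrate, although a weak aliquot should barely affect a ratio.

- If only the treated cells need more cadmium to respond, that supports adaptation. Use naive cells for acute induction.
- If both late-passage cultures respond poorly to sulforaphane, suspect reporter silencing and return to early stocks under selection.
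- If all respond to sulforaphane but poorly to cadmium, make fresh stock and try the old serum or 1% serum, since serum binds cadmium.

Normalise to viable cells in parallel wells, because slower growth can hide induction. Also check that yesterday's plating medium contained cadmium, as an overnight washout could erase much of the signal.

Keep both flasks going and freeze some cells. If the reporter stays ambiguous, run qPCR for MT2A, HMOX1 and NQO1. A shifted dose response would be a good result for group meeting.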